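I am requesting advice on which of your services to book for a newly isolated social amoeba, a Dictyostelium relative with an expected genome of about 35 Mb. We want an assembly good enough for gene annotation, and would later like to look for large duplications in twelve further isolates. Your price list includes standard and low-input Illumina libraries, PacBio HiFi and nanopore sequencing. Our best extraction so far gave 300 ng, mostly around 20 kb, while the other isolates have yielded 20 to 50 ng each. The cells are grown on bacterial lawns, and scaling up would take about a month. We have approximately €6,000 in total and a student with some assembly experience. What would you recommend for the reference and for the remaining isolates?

Book PacBio HiFi for the reference and low-input Illumina for the twelve isolates, which should fit your budget on shared runs.

Your 300 ng is borderline, so request a low-input, amplification-free preparation with minimal size selection. Aim for 40x amoeba coverage and assemble with hifiasm. First spend 5 ng on Illumina to measure bacterial content and provide a depth control. If the DNA is mostly bacterial, take the month to scale up, washing and starving the cells before extraction. Amplified HiFi is quicker but risks gaps in AT-rich sequence, while nanopore generally needs more DNA.

Sequence the isolates to 30x after removing bacterial reads, using minimal PCR and matching the control's kit, input and cycles. Call duplications from GC-corrected depth relative to that control, because in very AT-rich genomes PCR can favour even slightly GC-richer regions, mimicking gains. This varies between labs, so check the control's depth against GC. Keep passages low, since duplications arise in culture, and put leftover money into RNA-seq for annotation.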